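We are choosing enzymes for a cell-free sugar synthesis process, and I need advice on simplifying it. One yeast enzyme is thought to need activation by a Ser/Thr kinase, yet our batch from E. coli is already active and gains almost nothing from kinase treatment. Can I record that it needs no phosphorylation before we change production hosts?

First find out whether E. coli supplied the activating phosphate, because your next host might not. This possibility is thinly documented but easy to examine. Measure specific activity and phospho-signal per unit of protein in the original batch, after lambda phosphatase treatment, and after removing the phosphatase and adding kinase with ATP. Take a mock through the same handling. If only the treated enzyme loses phosphate and activity, and kinase restores both, plan for an activation step. If it stays active with the phosphate demonstrably gone, your statement holds under those conditions.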